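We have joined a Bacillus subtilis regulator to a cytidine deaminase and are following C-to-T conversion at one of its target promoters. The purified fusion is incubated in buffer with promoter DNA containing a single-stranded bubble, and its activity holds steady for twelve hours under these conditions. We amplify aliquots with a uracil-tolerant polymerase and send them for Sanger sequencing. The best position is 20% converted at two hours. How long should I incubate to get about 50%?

Most people would fit f = 1 − exp(−kt), and that is right here. The extrapolation can fail in growing cultures, where editing may peak early and decline, probably because edited cells are outgrown. Your reaction contains purified protein and DNA, so nothing reproduces and converted molecules cannot be outcompeted.

Your measurement gives k = −ln(0.8)/2, or about 0.11 per hour. Half conversion therefore takes ln(2)/k, a little over six hours, well within the enzyme's stable period. Incubate that long and confirm with your usual read.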